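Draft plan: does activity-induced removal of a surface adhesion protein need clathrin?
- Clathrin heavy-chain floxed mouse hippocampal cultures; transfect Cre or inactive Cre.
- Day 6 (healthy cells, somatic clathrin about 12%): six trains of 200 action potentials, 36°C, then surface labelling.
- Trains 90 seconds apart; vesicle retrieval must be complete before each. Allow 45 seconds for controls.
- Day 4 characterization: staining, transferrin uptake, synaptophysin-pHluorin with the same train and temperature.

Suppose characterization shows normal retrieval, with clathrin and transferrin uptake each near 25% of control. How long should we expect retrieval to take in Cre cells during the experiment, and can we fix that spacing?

Retrieval would be measured on day 4, with about 25% of clathrin remaining, but the experiment runs on day 6, with about 12%. Does normal retrieval at the first level predict normal retrieval at half that level?

It would if retrieval at 36°C were independent of clathrin. That is plausible, since fast clathrin-independent endocytosis operates at physiological temperature, and the reduced transferrin uptake shows that the depletion has functional consequences. But transferrin reports mainly on the soma and dendrites. Boutons may retain clathrin longer, or need only a fraction of their normal supply. Normal retrieval at 25% therefore fits both a process that needs no clathrin and one whose reserve has not yet run out. The two explanations predict different things on day 6.

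The matched train and temperature remove two possible discrepancies, and healthy cells make general deterioration less worrying. Neither establishes retrieval speed after further depletion. Repetition matters as well, because clathrin helps regenerate vesicles from endosomes, so a terminal that handles one train could falter by the sixth.

Is 90 seconds enough margin anyway? It is twice the control allowance, but nothing makes retrieval time scale predictably with clathrin abundance. It could stay near 45 seconds or exceed 90 once clathrin becomes limiting. In the latter case, vesicle membrane and proteins would accumulate at the surface only in Cre cells, and altered removal of the adhesion protein could reflect that backlog rather than a direct need for clathrin.

So the day 4 result gives no dependable retrieval time for the experiment, and I would not fix the spacing yet. Move the pHluorin measurement to day 6 sister cultures, running all six trains at 90-second spacing in both Cre and inactive-Cre cells. If fluorescence returns to baseline before every subsequent train, keep 90 seconds. If it does not, lengthen the interval until it does, with some margin, and use that interval for both groups. If it never recovers fully, run the experiment on day 4 and interpret it as a partial depletion.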